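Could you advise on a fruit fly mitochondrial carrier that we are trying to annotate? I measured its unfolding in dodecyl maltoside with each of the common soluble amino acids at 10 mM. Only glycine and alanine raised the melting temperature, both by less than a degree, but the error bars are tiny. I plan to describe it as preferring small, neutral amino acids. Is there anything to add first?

Test both compounds on several carriers with known, unrelated substrates, such as phosphate, ADP/ATP and oxoglutarate. Run yours alongside at 10 and 50 mM under matched conditions, subtracting each protein's own baseline. Even 10 mM glycine or alanine can stabilize carriers nonspecifically by roughly 0.5–1°C, so tiny errors, similar hits and negatives elsewhere cannot establish a preference. Evidence across detergents is thin, and the panel will reveal your background. Pursue transport assays if your carrier's shift clearly exceeds the others. Otherwise, report no convincing candidate and widen the screen.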